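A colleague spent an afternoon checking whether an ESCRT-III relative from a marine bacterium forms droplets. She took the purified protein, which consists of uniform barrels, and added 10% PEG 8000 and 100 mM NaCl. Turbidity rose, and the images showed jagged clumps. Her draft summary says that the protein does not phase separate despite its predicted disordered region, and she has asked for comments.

Clumps like these can arise when crowding pushes together intact barrels whose flexible regions are occupied in assembly. Her experiment therefore leaves the free subunits untested.

She should identify the lowest urea concentration that separates the subunits but preserves their cores, using light scattering and circular dichroism. Around 3 M is only a starting guess. Urea must reach the protein before PEG and salt, and remain at the chosen level when she images again. If droplets appear, an assembly-defective mutant that also forms them without urea would indicate that the barrels had masked condensation.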